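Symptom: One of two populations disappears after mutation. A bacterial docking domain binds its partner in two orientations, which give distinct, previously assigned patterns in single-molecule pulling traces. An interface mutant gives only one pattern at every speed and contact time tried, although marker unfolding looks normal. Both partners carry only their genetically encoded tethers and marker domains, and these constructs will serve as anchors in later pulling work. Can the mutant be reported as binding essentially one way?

Likely cause: The mutation is doing its job.

A vanished population is misleading when it is measured on dye-labeled protein and the conclusion is transferred to unlabeled protein. The dye can destabilize one orientation and exaggerate a weak mutation, which calls for comparing both forms of the mutant independently. These partners carry no dye, and the measured constructs are the ones that will be used. There is no labeling effect to investigate.

Action: Count the traces as usual. Keep those showing marker unfolding from both partners. Assign each by its entire pattern, because a strong complex can rupture at low force once a stabilizing domain has unfolded. Divide the count in each class by the total accepted, and attach a binomial confidence interval. If none of N independent traces shows the targeted orientation, quote an approximate 95% upper bound of 3/N.

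Report the mutant as binding one way within that bound, state the speeds and contact times covered, and proceed with the anchoring work.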